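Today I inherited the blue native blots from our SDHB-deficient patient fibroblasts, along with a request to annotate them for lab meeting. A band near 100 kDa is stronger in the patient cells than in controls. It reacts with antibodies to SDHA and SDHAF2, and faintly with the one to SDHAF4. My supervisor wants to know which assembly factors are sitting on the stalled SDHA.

The three masses fit, but disordered SDHAF4 can both slow its complexes and oligomerize by itself. I need each purified protein and verified SDHA complexes run alongside fibroblast extract. If the SDHAF4-containing standards sit near 150 kDa, I will write "probably SDHA–SDHAF2" and draw SDHAF4 apart, marking its oligomers as inferred at natural expression. Published positions conflict, which is another reason to check ours. Any membrane-subunit standard I add later must be spiked into extract before I reject it, because lipid and detergent can move it.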